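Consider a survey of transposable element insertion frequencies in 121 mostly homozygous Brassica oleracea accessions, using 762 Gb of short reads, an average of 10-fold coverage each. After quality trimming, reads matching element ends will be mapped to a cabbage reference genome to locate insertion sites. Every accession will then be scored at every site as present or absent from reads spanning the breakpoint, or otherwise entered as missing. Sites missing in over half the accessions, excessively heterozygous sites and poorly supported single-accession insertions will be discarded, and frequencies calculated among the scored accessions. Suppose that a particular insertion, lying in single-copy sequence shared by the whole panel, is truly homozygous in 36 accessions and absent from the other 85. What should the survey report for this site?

The straightforward expectation is a frequency of 36/121, or about 30%.

That could shift if carriers and noncarriers differed greatly in their chance of being scored. An insertion offers two junctions and an empty site only one, while junction reads can be harder to align. At very low coverage, such differences could matter. At 10-fold coverage, however, a homozygous accession should supply several usable reads for either allele, and the shared single-copy flanks let those reads be placed unambiguously. The few accessions without evidence are entered as missing, so they are not mistaken for noncarriers. Even losing three carriers and no others would give 33/118, or 28%.

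Nor should the filters remove the site. Far more than half the panel will be scored, heterozygous calls should be rare, and the insertion is present in many accessions.

The survey should therefore retain this site and report an insertion frequency close to 0.30, with roughly 36 accessions present and 85 absent, less a few missing calls.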